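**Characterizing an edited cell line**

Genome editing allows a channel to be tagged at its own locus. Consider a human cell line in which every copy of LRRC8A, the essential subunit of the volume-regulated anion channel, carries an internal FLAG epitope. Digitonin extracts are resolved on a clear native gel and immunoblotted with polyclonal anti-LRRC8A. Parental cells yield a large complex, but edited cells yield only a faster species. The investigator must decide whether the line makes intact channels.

An immunoblot shows where antibody binds, and a folded complex presents different surfaces from its separate parts. An insertion may remove the epitopes that a serum chiefly recognizes, leaving others that are exposed only in smaller forms. A complex of low abundance may also fall below detection. Rejecting the line on this blot therefore risks rejecting functional channels. The decision requires two antibodies and, because both can fail, an assay that uses neither.

1. Establish that the protein reaches the membrane, using fractionation and protease accessibility with a protected intracellular protein as a control. Compare the detergent supernatant and pellet, since insoluble material never enters the gel.
2. Prepare twin native blots from a single extract, one for LRRC8A and one for FLAG. Run parental cells, a knockout if available, and a working variant tagged at another position alongside.
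3. Test a dilution series of each antibody at several exposures. Native detection can require around ten times more antibody than denaturing detection, or more still.
4. Measure swelling-activated currents by patch clamp and add a cellular transport assay, comparing edited, parental, and knockout cells. If using planar bilayers instead, seek the parental conductance class in 100 or more insertions from at least three membranes, with knockout material controlling for crude preparations.
5. Investigate disagreements by denaturing the separated complexes in a second SDS dimension before probing, or by mass spectrometry of gel slices. Neither is established for this problem, so confirm first that it finds the parental complex.

Either antibody can demonstrate some assembly by revealing a specific full-size band, although neither reliably measures the proportion assembled. When activity persists without the band, the complex may be masked, sparse, or disrupted by extraction, or a smaller species may be active. A defect in assembly or stability, possibly indirect, is supported when both probes reveal only smaller forms and function is altered in agreement.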